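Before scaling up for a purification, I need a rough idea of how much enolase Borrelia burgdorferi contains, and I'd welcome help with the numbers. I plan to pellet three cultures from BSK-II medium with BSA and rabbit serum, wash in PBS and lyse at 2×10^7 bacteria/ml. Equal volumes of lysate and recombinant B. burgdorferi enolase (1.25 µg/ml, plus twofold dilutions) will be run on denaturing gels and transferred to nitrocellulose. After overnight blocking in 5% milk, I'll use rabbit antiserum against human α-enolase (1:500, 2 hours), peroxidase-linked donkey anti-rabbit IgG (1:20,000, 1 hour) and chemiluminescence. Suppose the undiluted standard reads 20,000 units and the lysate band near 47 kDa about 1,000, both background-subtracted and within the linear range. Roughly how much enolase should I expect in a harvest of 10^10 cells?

I'll start with the ratio. The lysate gives one twentieth of the standard's signal at equal volume, which corresponds to 62.5 ng/ml. Dividing by 2×10^7 cells/ml gives about 3.1 fg per cell, or roughly 40,000 subunits. That is high but credible for a glycolytic enzyme in an organism that lives by glycolysis.

I wonder about using antiserum against human enolase, but both the standard and the sample are denatured Borrelia enzyme, so weaker recognition should cancel out.

Rabbit serum deserves more thought, because its IgG heavy chain runs near 50 kDa on a reducing gel and would bind the secondary directly. The medium probably contains roughly 0.5 mg/ml IgG, and I would need at least tens of ng/ml in the lysate to rival this band. If a pellet of 10^9 cells retains 20 µl of medium, that is about 10 µg of IgG. Even a single 1 ml wash leaving the same residue cuts it to 0.2 µg, or about 4 ng/ml at the stated cell density. Further washing makes soluble carryover negligible. A tiny, poorly washed pellet or IgG stuck to cells could contribute more, which a secondary-only strip would reveal, but I don't expect it to dominate.

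I would expect roughly 30 µg of enolase in 10^10 cells, allowing about twofold either way, with the standards taken down to at least 1:32 to bracket the sample. That is the starting content, so the purified yield will be lower.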